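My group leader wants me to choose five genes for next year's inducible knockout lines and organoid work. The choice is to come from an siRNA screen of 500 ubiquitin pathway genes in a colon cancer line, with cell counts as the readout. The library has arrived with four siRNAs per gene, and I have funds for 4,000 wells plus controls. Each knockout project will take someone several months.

A hasty shortlist would mistake repeatable cell loss for proof that the intended gene matters. I could fill all 4,000 wells with individual siRNAs in duplicate, see good agreement, and still commit someone to months on an off-target effect. Sequence bias repeats along with the reagent. I need money left for different sequences, so the initial ranking must be cheap.

I will therefore make one equal mixture of the four siRNAs per gene, at 20 nM combined, and screen it in two independent transfections. That is 1,000 wells. I can reasonably hope for a ranking as reproducible as the mean of singles, perhaps because each sequence's unintended effects are diluted. If the duplicates agree, I will stop repeating.

Before the full run, I need to see whether this holds in our line. The evidence is thin and other groups have had mixed outcomes. I will take a subset through both formats in duplicate, with averaged independent siRNAs from another vendor as my reference. Then I will correlate each format with that reference and bootstrap over genes for an interval on the difference. I expect low correlations, and only a clear win for singles will change my plan. This checks agreement between reagents, so it cannot tell me which hits are true.

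My scoring will start from y = log2(count + 1). Within each plate, I will use the library wells to get z = (y − median)/(1.4826 × median absolute deviation), first checking that most sit near the negative controls. Each gene's two z values get averaged, and the most negative go to the top.

Whatever wells remain will carry new siRNAs against those genes, one sequence per well. I will nominate the five from among genes whose cell loss recurs with several unrelated sequences. If only three meet that standard, I will recommend three.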